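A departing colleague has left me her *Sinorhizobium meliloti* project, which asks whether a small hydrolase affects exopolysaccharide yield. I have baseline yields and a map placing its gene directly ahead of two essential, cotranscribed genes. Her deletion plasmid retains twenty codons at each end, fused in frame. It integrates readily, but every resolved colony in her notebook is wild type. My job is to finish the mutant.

I doubt that picking more colonies will help. Those forty codons need not preserve an internal promoter or transcript stability, so her allele might deprive cells of the essential products.

I will put a resistance cassette between her arms, oriented with the operon, with its own promoter and no terminator. The next gene's translation signals must remain intact. After counterselecting under that antibiotic, I will verify that vector and target are absent, and keep the marker permanently.

Promoter rescue is only my hypothesis, so I will measure downstream RNA and complement with the hydrolase alone.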